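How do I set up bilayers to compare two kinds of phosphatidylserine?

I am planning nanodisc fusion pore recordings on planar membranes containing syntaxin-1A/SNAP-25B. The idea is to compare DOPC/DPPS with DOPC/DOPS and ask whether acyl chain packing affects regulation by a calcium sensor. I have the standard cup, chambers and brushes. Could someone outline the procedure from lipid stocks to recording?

Make both membranes from an aqueous suspension. The standard procedure starts with lipids dissolved in n-decane, and DPPS does not dissolve in it. The basis for that is what happens at the bench, as opposed to a measured solubility, but you should plan around it.

Do not settle for DOPS alone just because it has the same headgroup. In membranes without cholesterol, tightly packed DPPS largely prevents synaptotagmin-1 from inserting and from stabilizing pores in response to calcium, and DOPS permits both. Synaptotagmin-7 works with either, so one sensor's behavior does not predict another's.

This procedure works for your lipids and SNAREs:

1. Prepare 80:20 DOPC/DPPS and 80:20 DOPC/DOPS, each at 30 mM in pure water.
2. Add 1 µl of t-SNARE liposomes, at roughly 400 µM lipid and 400 nM protein, to 5 µl of suspension. You will not need to deliver t-SNAREs later.
3. Pipette this onto the aperture. Lay the cup horizontally in a vacuum desiccator for 60 minutes.
4. Mount the cup straight away and fill the trans chamber with 25 mM HEPES, 10 mM KCl, pH 7.4.
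5. Push firmly on top of the cup so that buffer passes through and unplugs the aperture.
6. Fill the cis chamber with 25 mM HEPES, 100 mM KCl.
7. Reseal the opening with a fine brush dipped in lipid-free decane.
8. Once you have a bilayer, exchange the cis buffer, add nanodiscs, and record in 0.5 mM BAPTA or 0.5 mM free calcium.

Water and decane together may carry DPPS into the membrane, or decane may take up DOPC preferentially and leave less DPPS than you intended. Describe the ratio as that of your starting mixture.

Although the DOPS control could be painted, that would change the preparation along with the lipid. Put it through the same eight steps as the DPPS sample.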